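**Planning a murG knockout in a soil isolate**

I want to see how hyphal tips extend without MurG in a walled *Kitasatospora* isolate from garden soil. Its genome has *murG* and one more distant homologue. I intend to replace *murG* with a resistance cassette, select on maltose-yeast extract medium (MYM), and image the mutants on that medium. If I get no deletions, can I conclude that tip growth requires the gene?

The deletions you count come from cells that got through construction and selection, and a mutant can fail there despite being able to grow once established. In walled *K. viridifaciens*, selecting on MYM gives no *murG* deletions. High-sucrose L-phase medium (LPMA) gives them, perhaps by osmotically inducing *mglA*, whose product substitutes for MurG. Those mutants then develop and sporulate normally on MYM. A blank result on MYM alone would therefore not support your conclusion, especially with that homologue present.

Your isolate could respond differently, so put half of one transformation on selective MYM and half on selective LPMA, made in full with its horse serum. Do the same for a gene you know is dispensable. For each medium, work out the fraction of screened colonies that PCR confirms as deletions.

If only LPMA works, keep the candidates on it until sensitive PCR can no longer detect intact *murG*. Then transfer them to MYM, compare them with the parent after about a week, and image the tips there.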